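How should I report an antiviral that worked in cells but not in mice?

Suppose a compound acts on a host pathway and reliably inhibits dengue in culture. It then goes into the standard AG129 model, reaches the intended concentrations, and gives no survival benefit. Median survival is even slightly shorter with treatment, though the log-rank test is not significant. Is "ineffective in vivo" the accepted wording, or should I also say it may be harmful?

Neither claim is justified yet. A small, nonsignificant gap between medians does not demonstrate harm. More importantly, AG129 animals are missing both type I and type II interferon receptors. Drugs that work through the host can rely on interferon without their known mechanism hinting at it, so a useful one may look inert in this strain.

You can check this in a dish. Grow macrophages from AG129 and wild-type bone marrow, and measure dengue RNA and titers with and without drug, keeping conditions equal and the cells healthy. Take log10(vehicle titer / treated titer) separately for each strain and test the strain-by-treatment interaction. Check that untreated wild-type cells make enough virus for a drop to be visible.

When both strains respond, your negative finding gains credibility. When neither does, suspect a cell-type-specific effect. When only wild-type cells respond, report "unresolved in vivo" and follow up in primary human cells, without advancing the compound.

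The evidence behind this advice is thin, and genetic background could also explain a strain difference. Block the receptors or use matched knockouts before claiming interferon dependence.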